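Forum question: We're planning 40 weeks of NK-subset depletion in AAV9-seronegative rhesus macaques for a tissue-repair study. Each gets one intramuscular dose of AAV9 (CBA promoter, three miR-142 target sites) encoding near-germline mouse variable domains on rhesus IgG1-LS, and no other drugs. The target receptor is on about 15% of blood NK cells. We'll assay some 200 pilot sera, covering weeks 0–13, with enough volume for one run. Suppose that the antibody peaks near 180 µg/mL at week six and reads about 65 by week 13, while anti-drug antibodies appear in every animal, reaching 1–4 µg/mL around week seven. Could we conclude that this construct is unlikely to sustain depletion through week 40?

We begin in the muscle, where AAV episomes persist in fibres that rarely divide. The miR-142 sites limit expression in antigen-presenting cells, but the secreted antibody can still be taken up and presented, so a response to its mouse domains is unsurprising. What matters is how much working antibody remains.

Going from 180 to 65 µg/mL in seven weeks gives us an apparent half-life near five weeks. Extending that for 27 more weeks leaves roughly 1 µg/mL. But we have a continuing source, so the curve could equally be settling towards a plateau set by production and faster clearance. Continued decline would need worsening immunity or loss of expression, and these figures establish neither.

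Where else could the antibody go? The target cells are a minor sink. Even allowing 100,000 of them per mL of blood and 100,000 receptors each, we could bind only a few nanograms per mL, leaving ample room for tissue cells. Meanwhile, 65 µg/mL is about 430 nM, far above saturation for an antibody of ordinary nanomolar affinity. Even 1 µg/mL is about 7 nM and might still deplete, although we are guessing at potency.

Anti-drug antibodies at 1–4 µg/mL could neutralise only a small fraction of that pool at any moment. However, those already complexed with drug may be cleared or missed by the assay, so we could be underestimating the response. Conversely, a total-antibody assay could count drug whose binding sites are blocked. With only one run, we should therefore measure drug by capture on the target receptor. Even then, serum cannot tell us whether the cells are gone, since they were removed with the clot.

So no, we could not conclude that sustained depletion is unlikely. Late failure is a real risk, but these numbers are quite compatible with success. We should keep the construct and follow the pilot animals beyond week 13, counting the subset with a non-competing antibody so that masked receptors do not pass for depletion.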